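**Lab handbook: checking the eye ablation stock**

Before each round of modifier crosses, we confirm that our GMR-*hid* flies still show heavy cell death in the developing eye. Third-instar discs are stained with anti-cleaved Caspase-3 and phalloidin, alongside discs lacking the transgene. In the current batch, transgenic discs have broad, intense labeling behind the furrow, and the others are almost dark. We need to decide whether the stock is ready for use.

1. Identify the death being scored. Caspase-3 staining can mislead when faint labeling of normal discs is taken to mean that they have little apoptosis. This check concerns massive death driven by *hid*, which the antibody detects well, so use the slides you have.
2. Image both genotypes with identical confocal settings, avoiding saturation, so that differences come from the tissue.
3. Outline the eye field behind the furrow on each maximum projection, because that is where GMR drives expression.
4. Apply one threshold and divide labeled pixels by total pixels within the outline. This allows for differences in disc size.
5. Release the stock if transgenic discs are consistently far above the controls. No second marker is needed, since a few missed cells in normal discs would not alter that decision.
6. Record the result as strong induced apoptosis, without calling the controls free of death. Anyone studying normal death should try anti-cleaved Dcp-1 on their own controls, as it may reveal more, though findings differ between labs.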